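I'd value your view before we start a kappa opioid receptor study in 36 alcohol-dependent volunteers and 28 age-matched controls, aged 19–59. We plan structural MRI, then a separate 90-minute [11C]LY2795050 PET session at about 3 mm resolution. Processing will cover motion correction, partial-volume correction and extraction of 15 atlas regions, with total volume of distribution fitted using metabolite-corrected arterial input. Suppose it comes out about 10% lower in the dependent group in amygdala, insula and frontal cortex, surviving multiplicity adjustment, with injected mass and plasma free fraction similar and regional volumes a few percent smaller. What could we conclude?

Total volume of distribution is the equilibrium ratio of tracer in tissue to parent tracer in plasma, and it comprises receptor-bound tracer plus a nondisplaceable background. Your arterial input accounts for differences in metabolism and clearance, while similar injected mass and free fraction make self-occupancy and plasma binding unlikely explanations.

Atrophy deserves a thought, because smaller structures lose more signal to their surroundings. However, a few percent in volume is only about 1% in linear size. At 3 mm resolution, that would change recovery by very roughly 1%, even before your partial-volume correction, so it cannot account for a 10% deficit.

You could reasonably conclude that kappa receptor availability is lower in the amygdala, insula and frontal cortex of the dependent group. With comparable background, the proportional fall in specific binding would be somewhat greater than 10%. Availability is the right term because it covers both receptor number and occupancy by endogenous dynorphin. Whether the difference preceded or followed the drinking would be a question for a longitudinal study.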